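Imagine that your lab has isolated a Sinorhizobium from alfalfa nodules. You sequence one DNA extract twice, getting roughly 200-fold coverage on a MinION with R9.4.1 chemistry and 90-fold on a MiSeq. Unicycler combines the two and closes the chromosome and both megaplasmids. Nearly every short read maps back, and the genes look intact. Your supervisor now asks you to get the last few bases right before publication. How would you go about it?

Most of you would polish with the MiSeq reads and stop. Why let noisy reads touch a clean sequence? Well, that route tends to strand several dozen errors, probably because many sit in repeats where short reads cannot be placed.

So run medaka once with the nanopore reads, choosing the model for your basecaller. Then run one to four rounds of NextPolish with the short reads, with no Racon in between.

If you look halfway through, you will be horrified, because tens of errors have become thousands. Keep going. You have exchanged a few stubborn errors for many easy ones, mainly wrong homopolymer lengths, and NextPolish clears those until typically just a handful remain.

The exchange pays only if the cleanup works. You need deep, even Illumina coverage, and you should not substitute Pilon or ntEdit. Nor is the gain established for every species, or for R10 reads. So finish a copy without medaka too, and wherever the two finished genomes differ, look at what both sets of reads support.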